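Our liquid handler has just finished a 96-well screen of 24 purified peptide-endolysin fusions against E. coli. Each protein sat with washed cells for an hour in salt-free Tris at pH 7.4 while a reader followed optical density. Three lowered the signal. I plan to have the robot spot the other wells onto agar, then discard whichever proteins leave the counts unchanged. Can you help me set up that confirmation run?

That run could label working enzymes as confirmed failures. Plating catches killing that turbidity misses, but the cells would still have met the protein in the same buffer. Some fusions are silent in Tris at pH 7.4 yet kill after a change of buffer alone or pH alone.

Program four blocks instead: 20 mM Tris at pH 7.4, Tris at 8.0, and 20 mM HEPES at each pH, all adjusted at 37°C. Put all 24 proteins in every block with roughly a million washed CFU/mL. Include wells receiving matching volumes of storage buffer, with as little salt as possible.

Have the robot neutralize, dilute and spot samples at 0, 1, 3, 6 and 12 hours, since killing may take hours. Score log10(control CFU/treated CFU) by block and time. Assign empty spots the detection limit, and exclude blocks whose controls die.

Verify new hits in three independent cultures against a preset one-log cutoff. Discard only proteins that fail everywhere. Too little is known to predict how many will recover, but this layout will tell you.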